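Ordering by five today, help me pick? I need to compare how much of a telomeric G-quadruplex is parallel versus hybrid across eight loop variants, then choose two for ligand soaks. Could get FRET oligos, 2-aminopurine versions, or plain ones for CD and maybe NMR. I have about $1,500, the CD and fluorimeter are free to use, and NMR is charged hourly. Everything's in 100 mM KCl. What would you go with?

I'd order plain oligos, screen all eight by CD, and save the remaining money for NMR on the finalists. FRET dyes can shift the balance between folds, and 2-aminopurine reports local stacking while altering the very loops you are comparing.

1. Order the eight variants plus the parent, and known parallel and hybrid references. The 250 nmol scale with standard desalting should cost a few hundred dollars in total, but check that the guaranteed yield is around 50 nmol or more. Keep the flanking bases identical across variants, since they affect the fold.

2. Anneal at about 5 µM in your 100 mM KCl with 10 mM phosphate or lithium cacodylate at pH 7. Heat to 95 °C for five minutes and cool slowly overnight.

3. Scan from 220 to 320 nm in a 1 cm cell, subtract buffer and normalize to concentration. Parallel gives a maximum near 264 nm and a minimum near 245 nm, while hybrid gives a maximum near 290 nm with a shoulder around 270 nm. A maximum near 295 nm with a trough near 260 nm suggests antiparallel.

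4. Fit against the references to rank the variants. Treat the percentages as approximate, because a parallel and antiparallel mixture can resemble hybrid.

5. Run 1D imino NMR on the best three or four at 100–200 µM with 10% D2O, allowing about an hour each. A 3 mm tube needs only 20–40 nmol. About twelve peaks between 10.5 and 12 ppm indicate one three-tetrad fold, and extra sets reveal mixtures.

For the soaks, I'd choose the cleanest parallel and cleanest hybrid and reorder those purified at 1 µmol. Recheck their CD at working concentration in a short-path cell, because concentrated DNA and PEG both favor parallel. If these are crystal soaks, a hybrid in solution may well crystallize as parallel.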